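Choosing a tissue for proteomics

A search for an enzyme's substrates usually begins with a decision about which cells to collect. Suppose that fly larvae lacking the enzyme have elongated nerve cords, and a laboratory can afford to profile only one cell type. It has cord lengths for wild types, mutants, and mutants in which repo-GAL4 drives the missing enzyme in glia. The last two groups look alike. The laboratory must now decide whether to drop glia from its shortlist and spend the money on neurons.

That decision must wait for mutants carrying the driver alone. Because repo-GAL4 is a lethal insertion in a gene that glia need, it may worsen the defect, and useful rescue may merely return the cord to ordinary mutant length. One copy can add nearly half to that length, although the evidence is slim and each stock needs checking. Subtract the mean length of enzyme-expressing mutants from that of mutants with the same driver chromosome and reporter, and calculate a confidence interval. Clear shortening keeps glia on the shortlist. A narrow interval around zero counts against them.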